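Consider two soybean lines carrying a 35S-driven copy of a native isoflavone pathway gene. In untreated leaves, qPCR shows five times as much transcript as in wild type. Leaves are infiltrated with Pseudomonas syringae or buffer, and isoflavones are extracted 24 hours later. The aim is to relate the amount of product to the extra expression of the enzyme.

Start with what the assay counts. Let N be native transcript and T be transgenic transcript in healthy leaves. Assuming the transgene leaves the native gene unaffected, the measured advantage is (N + T)/N. A fivefold advantage means T = 4N.

Infection multiplies native transcript by a and transgenic transcript by b. The advantage becomes

(aN + bT)/(aN) = 1 + 4b/a.

This remains five only if a equals b. Strong native induction pushes it towards one even with a steady transgene. Moreover, b may be below, at or above one. Laboratories report different behaviour without a known explanation, so you cannot borrow a value.

Healthy leaves reveal neither multiplier, so the ratio must be measured directly. Split the 24-hour samples between isoflavone and expression assays for both lines and wild type. Detect native and transgenic products together, normalising to references verified as stable under infection. Divide infected transgenic by infected wild type to obtain overexpression, and by buffer-treated transgenic to obtain retention. Repeat for protein, whose turnover may also change. Relate isoflavones to the overexpression measured in those samples.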